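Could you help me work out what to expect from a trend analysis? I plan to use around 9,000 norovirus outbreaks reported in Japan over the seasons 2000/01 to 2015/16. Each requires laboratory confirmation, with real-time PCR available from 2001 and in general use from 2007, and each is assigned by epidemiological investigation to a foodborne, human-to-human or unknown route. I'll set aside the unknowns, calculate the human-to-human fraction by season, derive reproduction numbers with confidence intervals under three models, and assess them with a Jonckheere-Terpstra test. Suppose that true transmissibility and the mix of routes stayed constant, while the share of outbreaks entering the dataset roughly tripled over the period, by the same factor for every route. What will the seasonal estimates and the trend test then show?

An outbreak must be noticed, confirmed, reported and assigned a route before it contributes to the estimate. If a season has H human-to-human and F foodborne outbreaks, and a share p survives those steps, the expected counts are pH and pF. The fraction is then pH/(pH + pF), and p cancels. Tripling it changes the amount of data without changing the expected fraction, or any reproduction number calculated from that fraction under fixed model assumptions.

Outbreaks could be lost unevenly if PCR preferentially improved detection of one route, or if investigators increasingly resolved unknowns as human-to-human. Either could create a trend, but the scenario specifies equal scaling and a constant mix. Discarding unknowns might bias the level, but a stable bias produces no drift.

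Precision does change. Around 9,000 outbreaks over 16 seasons implies roughly 280 per season initially and 840 finally, before removing unknowns. Early intervals will therefore be roughly 1.7 times as wide as late ones. This adds early scatter without a preferred direction, and at these counts should have little effect on a rank-based trend test.

The seasonal estimates should fluctuate around a flat level, with confidence intervals narrowing over time. The three models may give different levels, but none should trend systematically. The Jonckheere-Terpstra test should be nonsignificant, apart from chance positives at about the nominal rate. Rising ascertainment of this kind would not manufacture an increase in transmissibility.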